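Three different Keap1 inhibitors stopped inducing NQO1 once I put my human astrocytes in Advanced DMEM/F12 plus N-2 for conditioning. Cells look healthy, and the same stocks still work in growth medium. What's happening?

My best bet is that the conditioning medium has already switched Nrf2 on. Advanced DMEM/F12 with N-2 can push it high enough in human astrocytes that Keap1 inhibitors add nothing. Compare vehicle controls from both media on the same blot or qPCR plate, without normalizing each to its own baseline. High NQO1 in the conditioning control points to a ceiling, which healthy-looking cells can easily reach. Nrf2 siRNA should prevent the rise if you need confirmation.

The responsible ingredient is unknown, but N-2 and serum loss are unlikely causes, so change the base first. Start with Neurobasal plus B-27, which tends to leave room for induction. Plain DMEM/F12 with N-2 should also keep the baseline low, though drug responses in it are less certain. Check that you added glutamine too, since Advanced and Neurobasal come without any, and use 2 mM GlutaMAX if not.

Run growth medium, your current medium and those two alternatives. After 48 hours, add vehicle or one inhibitor, then measure NQO1 and GCLM mRNA at 6 to 8 hours or protein at 24 to 48 hours. Choose a medium with a low baseline and clear induction, and check that your recipient cells tolerate it. Start from cells in growth medium, because NQO1 protein takes days to fall.

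If baseline NQO1 is low and stays low, suspect missing glutamine or reduced compound exposure, since albumin binding and stability can differ between media. A dose response up to about ten times your usual concentration, with viability alongside, should reveal a potency shift.

Should nothing restore the window, treat in growth medium, wash well and condition for just 12 to 24 hours, confirming that treated and control cells still differ at collection. That also reduces drug carryover to the recipient cells.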